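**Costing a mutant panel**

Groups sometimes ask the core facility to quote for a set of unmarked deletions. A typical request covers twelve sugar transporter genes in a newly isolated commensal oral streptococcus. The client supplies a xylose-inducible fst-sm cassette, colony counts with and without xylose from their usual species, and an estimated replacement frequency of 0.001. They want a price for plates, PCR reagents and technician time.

Quote a pilot first. Screening costs depend on selection in the new isolate, which the client's counts may overstate by three or four logs.

1. Sequence the cassette, including its repressor and expression signals. One residue matters: XylR(A7T) works in Streptococcus gordonii, where XylR(A7S) effectively fails, although both work in S. mutans.

2. Search the isolate for a matching antitoxin, since this could neutralize the cassette.

3. Compare variants, including A7T, at one intended locus. Existing evidence covers only three species and cannot choose for this isolate.

4. Plate dilutions of several clones and calculate R, the ratio of CFU/mL without xylose to CFU/mL with xylose. Require 1,000 or more, with healthy uninduced growth to limit suppressors. Repeat at every target, because sites can fail individually.

5. Budget ln(0.05)/ln(1 − p) PCRs per gene for a 95% chance of a hit, where p = f/(f + 1/R) and f is replacement frequency. This panel needs about 60 reactions at R = 1,000, but about 36,000 without selection.

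6. Allow for rebuilding with another variant, no-DNA controls and final sequencing. Make the quote conditional on the pilot, since every variant might fail.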